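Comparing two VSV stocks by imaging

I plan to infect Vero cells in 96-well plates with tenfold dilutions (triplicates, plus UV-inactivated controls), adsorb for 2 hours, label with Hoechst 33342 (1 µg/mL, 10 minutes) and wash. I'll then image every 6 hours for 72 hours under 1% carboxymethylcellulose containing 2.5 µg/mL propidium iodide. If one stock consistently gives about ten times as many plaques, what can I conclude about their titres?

Let's follow an infectious particle from the tube to the count. We dilute it and give it two hours to attach, and any virus still unbound leaves with the wash. That loss lowers both titres by a similar fraction, assuming comparable stocks on the same cells. Two hours is also too short for appreciable progeny release, so we aren't seeding secondary plaques before the overlay goes on.

Once inside, the virus replicates in a dye-treated cell, so could we lose it there? Hoechst binds the minor groove of DNA, while VSV copies its protein-coated RNA in the cytoplasm without a DNA stage. Propidium iodide is largely excluded until the membrane fails, by which time the cell has released progeny. Repeated Hoechst excitation could stress the cells, but a brief, low-dose label imaged every six hours should be tolerable, and both stocks share it. To create our result, the dyes would have to suppress one stock ten times more than the other, and we have no plausible mechanism for that.

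Next, the progeny spread to neighbours, held locally by the carboxymethylcellulose, and the dying cells become a propidium-positive focus. Here one plaque could shed satellites, or several could merge, since VSV spreads quickly and these wells are small. By 72 hours many wells may be destroyed, but our time series lets us count expanding foci as they appear, before they fuse. The UV-inactivated controls show how much death occurs without replication.

So we can conclude that, at matched dilution and volume, one stock has about ten times the infectious titre on Vero cells. We calculate PFU/mL as plaques divided by the inoculum volume in millilitres and the dilution fraction, using wells with separate foci. This compares infectious units, leaving total particle numbers unknown.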